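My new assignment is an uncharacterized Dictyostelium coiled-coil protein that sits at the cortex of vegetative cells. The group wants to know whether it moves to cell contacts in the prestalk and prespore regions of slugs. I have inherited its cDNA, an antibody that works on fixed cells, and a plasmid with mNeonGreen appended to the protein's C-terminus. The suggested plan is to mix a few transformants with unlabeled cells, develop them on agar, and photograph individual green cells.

Pictures of isolated green cells can arise in two ways. Either I diluted a good reporter, or a failing reporter stayed visible in just a few cells. The second is a real risk here, because mNeonGreen with its own C-terminus free can be bright during growth and mostly gone in slugs. The rare survivors may even show correct localization.

Construct design matters most, so I will start there.

1. I will work out which end of our protein tolerates a tag, using antibody staining of untagged cells as my reference.
2. I will build mNeonGreen, a linker, our protein and then the stop codon. This is my candidate if the N-terminus accepts a tag.
3. I will also build the protein followed by Achilles, which stays bright in slugs. This serves as my control, and as my reporter if the tag must go last. It works with 488 nm excitation and our GFP emission filter.
4. I will put these and the inherited fusion in the same vector under the same promoter. The coaA promoter gives more uniform slug expression than act15, although it cannot rescue mNeonGreen.
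5. Before adding any unlabeled cells, I will inspect whole slugs for widespread labeling.
6. With imaging settings fixed, I will measure background-subtracted intensity in growing cells and in the anterior and posterior of about ten slugs per construct.
7. I will calculate retention = median slug intensity / median growing-cell intensity. Retention far below the Achilles value implicates the fluorophore or its placement.
8. I will look for aggregates and check slug localization against the antibody. Only then will I make sparse mixtures.

The comparison is worth the time because findings vary between laboratories. Degradation is only the suspected cause, and reversing the order is known to help only with Lifeact, so our protein needs its own test.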